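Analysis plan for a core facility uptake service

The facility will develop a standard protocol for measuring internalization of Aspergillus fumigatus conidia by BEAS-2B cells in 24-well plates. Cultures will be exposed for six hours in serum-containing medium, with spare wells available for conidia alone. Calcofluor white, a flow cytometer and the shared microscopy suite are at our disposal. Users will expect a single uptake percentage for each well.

Each well's result will be the percentage of cell-associated conidia lying inside the cell boundary in three dimensions. Staff will add calcofluor-prelabeled conidia to cells on coverslips, fix after exposure, apply fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes) and acquire full-depth confocal z-stacks.

Staining after coculture and counting negative events by flow would grossly overestimate uptake, because most conidia in these cultures score as negative while extracellular. Gating on conidia-only wells of equal age and medium does not prevent this. The facility will therefore issue uptake values from stacks only.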